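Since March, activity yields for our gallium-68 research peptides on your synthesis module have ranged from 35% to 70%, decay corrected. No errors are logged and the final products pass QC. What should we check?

The likeliest cause is variable labeling from pH drift or trace metals, which final QC misses because purification removes unbound gallium. Check what changed in March, then compare decay-corrected waste, cartridge and reactor activities from good and poor runs.

1. Hot waste suggests incomplete labeling. Confirm reaction pH, usually 3.5 to 4, use fresh peptide and metal-free reagents, and pre-elute within 24 hours. Poor Monday yields suggest zinc buildup. Verify heating too, typically 95 °C for DOTA.

2. A hot purification cartridge suggests colloid or incomplete elution. Check for high pH, then conditioning and ethanol delivery.

3. A hot reactor or tubing suggests adsorption or incomplete transfer. Check fittings and gas pressure, and try another cassette lot. At a few micrograms, peptides with hydrophobic residues can stick heavily to plain glass, so if a drained glass reactor stays hot, try a silanized one and modestly more peptide.

If manual labeling with the same eluate and reagents works consistently, send service the run logs and activity measurements.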